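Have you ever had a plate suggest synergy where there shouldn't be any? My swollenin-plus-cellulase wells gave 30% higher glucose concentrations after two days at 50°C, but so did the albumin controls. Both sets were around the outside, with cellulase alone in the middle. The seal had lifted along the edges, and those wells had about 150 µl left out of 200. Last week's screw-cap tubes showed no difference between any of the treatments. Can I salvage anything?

This looks like evaporation. Going from 200 to 150 µl concentrates everything by 33%, which accounts for your 30% rise. The albumin wells shared both the edge position and the increase, and your screw-cap tubes showed no difference, so there's no evidence of synergy here.

You can salvage a rough comparison. Multiply each glucose concentration by its remaining volume, including the centre wells. If those stayed near 200 µl, the edge wells come out at 1.30 × 150/200, or about 98% of cellulase alone. Swollenin versus albumin is also a reasonably fair comparison, since both sat at the edge, and it shows no benefit. I'd record the plate as consistent with the tubes but keep it out of a figure, because the volumes are approximate and drying also changed the enzyme and substrate concentrations.

If you only needed an answer for these conditions, the tubes have given it. To give swollenin a better chance, I'd make these changes:

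- Use screw-cap tubes in triplicate, weighed before and after incubation to check for losses.
- Try your usual cellulase dose, a third and a tenth, sampling at about 4, 24 and 48 hours. A generous dose or late endpoint can hide a modest benefit.
- Include cellulase alone, swollenin alone, substrate alone, and cellulase with either swollenin or the same mass of albumin. Synergy should exceed the summed individual yields after blank subtraction, and also beat the albumin control.
- Measure reducing sugar too, or add excess beta-glucosidase, since a glucose assay misses cellobiose.

If you need plates for throughput, use a heat seal or clamped mat, fill the outer wells with water, randomise treatments across the rest and incubate in a humid box. A dummy plate of dye left for two days at 50°C will test the seal without costing any protein.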